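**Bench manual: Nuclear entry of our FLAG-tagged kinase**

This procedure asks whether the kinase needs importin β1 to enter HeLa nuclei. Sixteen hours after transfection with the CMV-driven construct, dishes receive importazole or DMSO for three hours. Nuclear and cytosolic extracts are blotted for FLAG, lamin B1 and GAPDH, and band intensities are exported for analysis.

1. Give parallel dishes a CMV-driven, non-nuclear FLAG protein and both treatments. Importazole can lower transient protein levels overall, so nuclear fading alone can overstate an import defect.
2. Blot unfractionated lysate for both constructs. The decline varies among labs, and the control may not mirror the kinase. If totals plunge, test viability and cut the dose or time.
3. Confirm clean separation with both markers, since carryover blurs the comparison. Calculate N = nuclear FLAG / lamin and C = cytosolic FLAG / GAPDH. A slightly lower C is compatible with blocked import.
4. Take background from the control's nuclear lane and general decline from its cytosolic lanes. The kinase's nuclear loss must outstrip that decline.
5. Find R = (N_drug / N_DMSO) / (C_drug / C_DMSO) in each of at least three independent experiments, because this cancels uniform losses. Distrust R near background.
6. Conclude that import is impaired if R is repeatedly below one without similar nuclear loss in the control. Corroborate this through importin β1 co-immunoprecipitation and imaging of binding-deficient mutants.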